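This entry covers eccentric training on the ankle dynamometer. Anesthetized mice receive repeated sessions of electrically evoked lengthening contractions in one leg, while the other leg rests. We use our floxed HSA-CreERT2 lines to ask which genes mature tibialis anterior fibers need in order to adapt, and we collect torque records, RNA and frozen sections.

Finish five daily tamoxifen doses two weeks before the first session.

1. Never top up during training. Activated satellite cells turn on HSA as they differentiate, so deletion may spread to them and mimic a fiber phenotype.
2. Validate knockout in the rested leg, because fusion imports intact alleles.
3. Quantify returning transcript in trained fibers by in situ hybridization, because it can hide an effect.
4. Assay sorted myogenic cells, including those differentiating, at days 3–7, because published findings vary and the evidence is indirect. Extend clearance if tamoxifen has caused recombination.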